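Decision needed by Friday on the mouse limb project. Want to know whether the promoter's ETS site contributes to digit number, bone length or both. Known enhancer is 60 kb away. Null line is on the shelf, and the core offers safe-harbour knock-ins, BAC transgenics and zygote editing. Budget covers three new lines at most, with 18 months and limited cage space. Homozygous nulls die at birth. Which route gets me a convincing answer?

Edit the ETS site at the endogenous locus in zygotes. That keeps the enhancer at its natural distance and the gene at normal dosage, so a phenotype can be attributed to the site. A safe-harbour construct loses that context, and BACs vary in copy number and insertion site, which could swamp a modest change in bone length.

Ask the core for Cas9 protein with single-stranded oligo donors, changing two or three bases in the ETS core without altering spacing. Make two lines with different substitutions, checking that neither creates a new motif or disturbs the transcription start. Agreement between them argues strongly against off-target effects or an accidentally created site. Keep the third slot in reserve for a neighbouring ETS site if redundancy appears. Before Friday, have the core confirm that a guide cuts within about 10 bases of the site.

Allow roughly six months to reach sequence-verified F1 animals, and don't draw conclusions from mosaic founders. Intercross for homozygotes and also cross to your null heterozygotes. Mutant over null is the sensitised test, and its proper control is wild type over null. You should have the main results by 12 to 14 months.

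Collect at E18.5, which avoids the neonatal lethality and saves cages. Alcian blue and alizarin red preparations give digit number and bone length in the same animal. Start with 10 to 15 embryos per genotype from several litters, score forelimbs and hindlimbs blind, and account for litter and body size. Rare digit changes will need more. Measure expression in limb buds at E10.5 to E11.5 and in cartilage around E14.5 to link each phenotype to its stage. If the mutants are viable, measure bones at eight weeks too, as growth defects can emerge after birth.

If the site proves uneditable, fall back on matched intact and mutant constructs containing the enhancer, inserted as single copies at the same safe harbour and crossed onto the null. The extra breeding would use most of your 18 months.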